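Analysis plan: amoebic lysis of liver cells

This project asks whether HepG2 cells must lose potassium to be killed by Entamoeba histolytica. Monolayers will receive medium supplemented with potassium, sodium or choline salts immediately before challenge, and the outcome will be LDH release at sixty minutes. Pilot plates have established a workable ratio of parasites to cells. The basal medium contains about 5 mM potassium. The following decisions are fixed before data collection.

Sodium and choline salts can suppress amoebic killing in their own right, and salts of unequal potency look alike once protection saturates. Our primary measure will therefore be the shift in half-inhibitory concentration (IC50).

KCl, NaCl, choline chloride and potassium sulfate will each span approximately 1.5 to 50 mM added cation in doubling steps, counting two potassium ions per sulfate. Readings will be corrected for spontaneous release in the same salt condition and expressed as a percentage of unsupplemented killing. Concentrations that injure unchallenged cells will be excluded.

The model will be y = B + (100 − B)/(1 + (c/IC50)^h), with added cation c, lower plateau B and slope h. We will report plateaus, IC50s and control-to-KCl IC50 ratios with confidence intervals. A finding of selectivity requires both ratios to be reliably greater than one and the two potassium salts to have comparable potency. Equal protection at the highest dose will not count against it.

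Attribution to host efflux will await channel knockdown and evidence that potassium falls before lysis, since the parasites share the supplemented medium.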